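Few connections in a clean recording might seem to mean a sparsely wired brain. Yet pipettes can find far fewer links between rat hippocampal neurons than imaging does, possibly because they leak ATP and GTP that quieten synapses before recording starts.

Similarly, an actin-disrupting drug seems to make endothelial secretory granules fuse with one another, but does so when a labelling antibody is trapping their cargo. The retained cargo probably delays membrane recovery. In both cases, the measuring tool helps to create the result.

**Exercise.**

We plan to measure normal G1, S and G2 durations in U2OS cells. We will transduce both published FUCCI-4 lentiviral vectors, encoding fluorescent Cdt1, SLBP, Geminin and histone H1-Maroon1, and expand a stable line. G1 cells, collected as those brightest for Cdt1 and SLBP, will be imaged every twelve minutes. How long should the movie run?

**Solution.** The duration depends on whether labelled cells keep their usual pace. Like the pipette solution and the antibody, the histone fusion contacts something at work, here chromatin, in every sample. Its stable expression can impair U2OS proliferation, although the mechanism is unsettled. Lengthening the movie would just record a slow cycle as normal.

Delete H1-Maroon1 from the SLBP plasmid before packaging: confirm the sites, cut with EcoRI, purify and religate the backbone, and sequence the junction. The remaining reporters distinguish all three phases. Change the gate too, because cells brightest for Cdt1 and SLBP are often quiescent or senescent. Collect those with low Geminin, moderate SLBP and modest Cdt1. Check growth against parental cells, then pilot about 64 hours, expecting most G1 cells to complete a cycle within 32.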